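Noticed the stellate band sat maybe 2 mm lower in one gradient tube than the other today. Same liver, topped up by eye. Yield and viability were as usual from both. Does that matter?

No, with normal yield and viability from both tubes, 2 mm doesn't matter. The band forms at the interface, so its height depends on the volume beneath it, and in a 15 ml tube 2 mm is only about 0.3 ml. Filling by eye easily accounts for that.

Pool them as usual, and keep collecting the band where you see it. Just make sure opposing tubes are balanced before you spin.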